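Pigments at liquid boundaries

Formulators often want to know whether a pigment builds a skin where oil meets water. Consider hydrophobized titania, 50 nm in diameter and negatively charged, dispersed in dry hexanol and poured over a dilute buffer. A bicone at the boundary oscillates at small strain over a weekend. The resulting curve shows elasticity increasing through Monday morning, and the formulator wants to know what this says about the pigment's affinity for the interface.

The curve alone says little about affinity, because a bicone responds to both attached particles and a bed lying above the interface. Oil/water interfaces usually carry negative charge and can repel even hydrophobized negative pigment. Yet water absorbed by the oil may cause that pigment to clump and sink, building a bed that keeps stiffening. The evidence for this is indirect and concerns silica in octanol, so it must be checked for titania in hexanol.

Two familiar precautions fall short. A Stokes calculation for individual particles misses the much faster descent of aggregates. Saturating the oil beforehand stops water transfer but exposes the pigment to water immediately, so a rise that persists proves nothing about adsorption.

First, test the effect of water directly. Prepare the dispersion in dry, partly wet and saturated hexanol, and place a fourth, dry portion over buffer. Monitor haze and supernatant concentration for the entire weekend. Reproduce the cell's wall material and oil depth, since plastic tubes may fail to show settling that occurs elsewhere.

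Second, express the loss in monolayers as N ≈ ΔcH/(0.6ρd), where Δc is the mass concentration lost, H the oil depth, ρ the particle density and d the diameter. For a density of 4,000 kg/m³, losing 0.6 kg/m³ from 10 mm of oil would give 50 layers.

Third, if wetter samples settle faster, begin with dried oil and read the curve only up to the onset of appreciable deposition. Later amplitude sweeps should not be reported as film properties.

Fourth, measure pendant drop tension against pigment-free liquid at several pH values, ideally with a positively charged control. A reduction supports adsorption if impurities, such as leached dispersant, are excluded. A constant tension cannot rule out sparse attachment.

Finally, combine the observations. Haze, constant tension and a modulus that never levels off indicate probable sedimentation, with no evidence of spontaneous adsorption. The pigment might still stabilize emulsions, since vigorous mixing can overcome the barrier.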